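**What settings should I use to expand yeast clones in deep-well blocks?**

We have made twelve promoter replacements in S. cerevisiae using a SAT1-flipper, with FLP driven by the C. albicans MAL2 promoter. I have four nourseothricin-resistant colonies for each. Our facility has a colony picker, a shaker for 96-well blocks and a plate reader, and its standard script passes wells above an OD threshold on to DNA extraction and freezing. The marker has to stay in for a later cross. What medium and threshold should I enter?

**Best answer**

Most people would fill the block with YPD plus nourseothricin, shake it overnight and drop the wells that stay thin. That could discard your correct clones. S. cerevisiae with this cassette integrated grows poorly in selective broth, although it grows on selective agar, so a low OD does not identify a false positive.

Leaving out the drug has its own cost. The MAL2 promoter leaks in this host even on glucose, so cells that have excised the marker can accumulate. The same leak probably explains the weak growth, but that is untested.

Move the expansion onto plates, and bring the robot back in afterwards.

1. Streak the candidates and their parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a dose that stops the parent while the candidates grow well. Do not assume that a facility default of 100 µg/mL, meant for natMX, will suit.
2. Allow two to three days at 28–30 °C.
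3. Spread one colony per clone over roughly 2 × 2 cm of fresh selective agar, and grow it for one to two days. Label each patch with its destination well.
4. Scrape part of each patch into 15% glycerol for the −80 °C archive and part into water for extraction. Make extra patches if the extractor needs more material.
5. Test both junctions by PCR. Also use primers flanking the cassette to look for the shorter excision product, because a mixed population still gives both junction bands.
6. Revive the archive on selective agar when you are ready to cross.

If the script cannot run without liquid growth, keep that stage short and drug-free, and regard the wells as possibly mixed. Plate equal volumes with and without drug, then divide the selective count by the plain count to estimate retention.

The broth problem is a qualitative observation from W303, and its dependence on dose is unknown, so I cannot offer a corrected OD threshold.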